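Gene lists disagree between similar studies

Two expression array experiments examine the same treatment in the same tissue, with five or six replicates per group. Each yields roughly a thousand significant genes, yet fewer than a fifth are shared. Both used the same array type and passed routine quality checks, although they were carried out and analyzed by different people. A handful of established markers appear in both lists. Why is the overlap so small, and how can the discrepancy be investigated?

Most likely, both studies detect the same response with limited power, so different genes scrape past the cutoff. Different analysis pipelines come next, followed by batches confounded with treatment and real differences in dose, timing or dissection.

Reprocess both raw datasets separately with identical annotation and methods, such as RMA and limma at 5% FDR. If overlap jumps, the analysis was responsible. Even RMA can leave intensity-dependent bias that makes unchanged genes significant, so plot each study's log fold changes against average log intensity. If the bulk bends away from zero, correct each array with a lowess curve fitted to genes whose ranks stay stable across that study's arrays, and retest.

Then plot the two studies' log fold changes against each other. If most genes significant in one study move the same way in the other, blame the cutoff and combine the data, including study in the model.

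If only about half agree, check sample labels, color PCA plots by processing date, and compare protocols and tissue markers. Model batch where possible. Complete confounding calls for fresh samples, processed in random order.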